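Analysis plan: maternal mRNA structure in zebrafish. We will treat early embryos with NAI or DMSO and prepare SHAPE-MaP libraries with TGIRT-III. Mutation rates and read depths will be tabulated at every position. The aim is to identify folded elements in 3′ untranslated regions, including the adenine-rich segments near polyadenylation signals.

Low reactivity alone will not qualify an adenine-rich segment as folded. With this chemistry, adenine responds least in Arabidopsis seedling mRNA, although evidence is limited and extension to fish is not established. Before normalizing, we will therefore plot cumulative mutation rates by base for well-covered positions in treated and control embryos. If adenine keeps pace, analysis will proceed normally. If it lags, we will compare bases at known unpaired, accessible ribosomal RNA sites, where weak adenine signal would implicate the assay. We will then report only segments that remain quiet with adenines excluded.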